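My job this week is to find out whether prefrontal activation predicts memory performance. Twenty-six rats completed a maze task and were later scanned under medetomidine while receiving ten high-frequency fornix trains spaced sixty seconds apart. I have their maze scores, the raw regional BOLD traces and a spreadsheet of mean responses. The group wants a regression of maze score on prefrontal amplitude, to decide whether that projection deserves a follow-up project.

The regression depends on what those amplitudes represent. With this stimulation, roughly half of sessions have a first hippocampal response that lingers, probably reflecting afterdischarges. Much later in those sessions, hippocampal responses are larger and prefrontal activation can be weaker. A rat could therefore rank low just because of its state that day. Pooling might blur a real slope, or create one if the states happen to differ in maze score. Neither discarding the first train nor resetting baselines would cure that.

I'll rebuild the spreadsheet with the scores hidden.

First I'll scale each hippocampal trace to its opening baseline, leaving off any filter that would flatten a long elevation. I'll measure how long the first response takes to recover and look for two clusters, placing the boundary in the gap. If they all look alike, I won't invent classes.

The hippocampal label then goes on every region from that scan, since other regions may show no lingering signal themselves. Any rescan gets a fresh label.

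Next I'll compute 100 × (signal / baseline − 1) against the 12 seconds before each train and average trains five through ten, giving one number per rat and region. I'll inspect the first train separately and extract time to peak as well.

Then I'll fit score ~ amplitude × state, plot the slope within each state, and repeat for timing. I expect only about thirteen rats per state, so the intervals will be wide. If only the prolonged class is usable, my conclusion covers only that class.

I'll show the counts, scores by state and pooled regression too, because susceptibility to afterdischarges might itself relate to memory.

Finally, I'll check that splitting tightens the traces after train one and that borderline scans don't determine the slope. This marker is indirect and rests on small samples, so I'll ask for hippocampal recordings in any follow-up.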